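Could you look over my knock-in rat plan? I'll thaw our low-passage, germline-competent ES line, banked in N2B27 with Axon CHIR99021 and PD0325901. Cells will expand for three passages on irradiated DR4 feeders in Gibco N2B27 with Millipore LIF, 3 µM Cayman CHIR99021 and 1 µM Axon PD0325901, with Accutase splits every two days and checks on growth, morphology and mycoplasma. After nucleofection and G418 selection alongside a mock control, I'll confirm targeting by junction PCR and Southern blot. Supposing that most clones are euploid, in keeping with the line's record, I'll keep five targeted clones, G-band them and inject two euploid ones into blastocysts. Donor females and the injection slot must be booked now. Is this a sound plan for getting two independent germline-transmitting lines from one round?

Two transmitting lines from two injected clones leaves no slack, so much depends on the cells retaining their banked quality. Several possible concerns are already covered. DR4 feeders tolerate G418, the mock control shows whether selection works, and Southern blotting backs up junction PCR against incorrect integration. Frequent Accutase passaging in two inhibitors with LIF is also appropriate for rat ES cells.

One condition has changed, however. The line was banked in Axon CHIR99021 but will be grown in Cayman material. The molecule is nominally identical, and the new stock may work perfectly well, but preparations can differ in salt form, impurities and effective potency. Rat ES cells tolerate only a fairly narrow range of GSK3 inhibition, with excess promoting differentiation. GSK3 also helps regulate the mitotic spindle, so stronger inhibition or an active impurity could increase chromosome missegregation. The line's record of euploidy therefore cannot simply be assumed to hold in the new medium.

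The early checks would not settle this. Morphology can reveal differentiation, but aneuploid cells often look normal and grow well. G-banding should prevent injection of a grossly abnormal clone, yet it comes only after targeting, when five clones remain and the animals are committed. As a rough illustration, if each clone has an 80 per cent chance of being euploid, five will almost always include two usable ones. At 30 per cent, they will do so only about half the time. Validating the new supply first would take time that the booking does not readily allow.

The supplier switch is thus an avoidable risk to the single round, although actual harm is far from certain. The plan should proceed with one change, which is to use Axon CHIR99021 at the established concentration throughout, ideally from the original lot. Booking now is then reasonable, with fair confidence of obtaining two euploid clones, though transmission from both remains less certain.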